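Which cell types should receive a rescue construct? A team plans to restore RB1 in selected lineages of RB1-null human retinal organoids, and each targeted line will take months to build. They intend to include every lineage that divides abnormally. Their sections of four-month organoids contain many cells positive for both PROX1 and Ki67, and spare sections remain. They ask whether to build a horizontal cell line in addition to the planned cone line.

Question 1. Do these images justify the extra line?

They do not yet justify it. Proliferating cone precursors in RB1-null human tissue can express PROX1, so horizontal cells can seem to expand even as their share shrinks. The team could spend months targeting the wrong lineage. Adding ONECUT1 would be weak confirmation, because those precursors can transcribe it too.

Question 2. What should they measure before committing?

They should stain spare sections for nuclei, PROX1, Ki67 and a cone marker together. RXRγ or CRX can serve, provided it labels their tumor cells and spares control horizontal cells. In z-stacks, PROX1-positive, cone-negative cells are candidate neurons. Double-positive cells divided by all PROX1-positive cells gives contamination. Ki67-positive candidates divided by all candidates gives the cycling fraction to compare with controls.

Question 3. What would support building the line?

An excess of cycling candidates should persist after a further panel with VSX2 excludes progenitors, which can also express PROX1. Because this exclusion approach lacks benchmarking, agreement with single-cell sequencing would strengthen the case. If the excess disappears, these images give no reason to build it.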